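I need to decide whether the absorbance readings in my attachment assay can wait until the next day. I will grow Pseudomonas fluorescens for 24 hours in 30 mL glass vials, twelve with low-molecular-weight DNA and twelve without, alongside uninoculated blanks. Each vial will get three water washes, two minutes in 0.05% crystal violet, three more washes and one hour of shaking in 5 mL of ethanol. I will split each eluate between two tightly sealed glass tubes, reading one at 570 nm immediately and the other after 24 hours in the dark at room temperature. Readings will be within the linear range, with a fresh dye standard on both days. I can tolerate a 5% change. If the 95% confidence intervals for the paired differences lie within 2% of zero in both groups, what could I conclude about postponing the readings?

The delay acts only on the eluate, because I remove it from the vial before splitting it. Differences in growth, washing and extraction therefore affect both members of a pair equally, and the attached cells cannot keep releasing dye overnight. What matters is whether anything changes inside the second tube.

Ethanol evaporates readily, which would concentrate the dye and raise the reading, but my tubes are tightly sealed. Crystal violet can fade in light or lose its colour in alkali, but I am storing it in darkness, and six water washes should leave little medium to alter the pH. The cationic dye can also stick to glass, although ethanol keeps it in solution well. Any net effect of these processes would appear in the very differences I am measuring.

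The DNA deserves more thought, since it binds crystal violet and is poorly soluble in ethanol. If some reached the eluate, it could slowly aggregate, scattering light or carrying dye to the bottom of the tube. That would affect one treatment preferentially and might be diluted in a pooled analysis. However, I have a separate interval for each group, so agreement in the DNA vials would answer this directly. DNA retained on the vial could still contribute to the staining itself, but that concerns what the assay measures and is the same on either day.

Could the instrument conceal a real change? A saturated reading might, but mine will be within the linear range. A drift in response could offset fading, but a freshly prepared standard on each day would expose it, since that standard has not aged alongside the samples.

Intervals lying wholly within 2% of zero would put the average change comfortably inside my 5% tolerance in both groups. I would conclude with high confidence that these eluates can wait 24 hours, sealed in glass in the dark at room temperature, and I would read them the next day whenever convenient, with no further controls.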